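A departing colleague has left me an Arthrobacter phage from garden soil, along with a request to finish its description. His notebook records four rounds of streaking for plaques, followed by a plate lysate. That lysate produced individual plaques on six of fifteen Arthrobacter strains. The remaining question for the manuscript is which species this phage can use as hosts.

Results like these arise when anything in a lysate replicates on a lawn. Two phages sharing a tube therefore produce the combined host list of both. Repeated streaking does not exclude that, possibly because particles stick together or the propagation host releases a prophage, although the causes are unsettled.

So my priority is to sequence his actual lysate, assemble without a reference, and account for all well-covered contigs and any mixed bases. I also want electron micrographs of many intact particles, with capsid widths and full tail lengths plotted individually to reveal clusters.

If two genomes and two shapes turn up, I will divide one tape measure gene's length by the other's and compare that with the ratio of tail lengths. Agreement suggests a pairing, provided the tails differ well beyond the scatter.

Finally, I will type plaques from all six hosts by genome-specific PCR alongside uninfected lawn. A mixture will need separating, verifying and retesting. For now, the draft can only attribute six hosts to a lysate of unconfirmed purity.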